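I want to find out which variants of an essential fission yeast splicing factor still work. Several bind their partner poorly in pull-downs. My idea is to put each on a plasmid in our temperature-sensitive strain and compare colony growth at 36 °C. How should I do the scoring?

Score the important variants with the resident protein depleted or deleted too, at the same 36 °C, confirming its absence by blot. Weak binders can look misleadingly poor in temperature-sensitive hosts, perhaps through competition for the partner or their own heat sensitivity. That comes from limited evidence on eRF3 in budding yeast, and labs' results differ, so treat it as a risk to check. If your factor self-assembles, retest good growers, whose defects could be hidden. Add a cooler plate to reveal heat sensitivity, and trust the host lacking the resident protein.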